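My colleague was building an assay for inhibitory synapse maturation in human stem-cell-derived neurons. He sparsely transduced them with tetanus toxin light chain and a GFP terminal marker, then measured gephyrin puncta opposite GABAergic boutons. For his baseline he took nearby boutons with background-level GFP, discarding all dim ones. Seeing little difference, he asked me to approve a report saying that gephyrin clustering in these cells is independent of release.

A bouton can lose its VAMP2 to amounts of toxin far too small for the accompanying GFP to show. Discarding dim boutons therefore leaves any invisible silenced ones in his baseline, where they shrink the difference. I could not approve the conclusion yet.

I recommended transducing sister wells on the same day with the toxin virus or a matched marker-only virus, keeping both sparse. He should compare gephyrin opposite clearly green GABAergic boutons in each, using recipient cells with no GFP in the soma or dendrites. Each coverslip counts as one treated unit, blocked by differentiation batch. He should confirm silencing with evoked FM dye uptake and compare network activity, since a difference between wells need not arise locally.

The evidence for hidden silencing comes from one culture system and may not carry over to his. He can check by staining for bassoon and uncleaved VAMP2, picking boutons blind to VAMP2, and asking whether unlabeled boutons lack it more often than boutons in toxin-free wells.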